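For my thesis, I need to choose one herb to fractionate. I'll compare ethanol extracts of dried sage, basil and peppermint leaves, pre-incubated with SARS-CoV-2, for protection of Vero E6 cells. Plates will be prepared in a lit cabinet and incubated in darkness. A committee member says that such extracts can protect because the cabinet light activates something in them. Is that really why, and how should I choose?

That explanation is possible, but unproven. Leaf extracts commonly contain the photosensitizer pheophorbide A, and traces can explain their entire protection, whatever light contributes.

As its performance varies between labs, test it pure at your extracts' levels, both normally handled and strictly light-protected. Standardize lighting if shielding reduces protection. If it is inactive when handled normally, choose your most protective herb.

Otherwise, multiply extract dose by the pigment fraction measured by HPLC, and predict protection from the pure compound's curve, below saturation. Choose a strongly protective herb that reproducibly beats its prediction.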